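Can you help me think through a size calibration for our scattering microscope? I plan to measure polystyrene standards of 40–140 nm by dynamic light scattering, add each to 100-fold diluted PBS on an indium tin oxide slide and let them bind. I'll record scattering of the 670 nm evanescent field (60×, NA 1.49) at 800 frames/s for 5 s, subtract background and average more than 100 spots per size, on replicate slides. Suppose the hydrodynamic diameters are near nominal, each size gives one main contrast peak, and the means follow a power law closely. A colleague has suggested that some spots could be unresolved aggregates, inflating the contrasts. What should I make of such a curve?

I first ask whether the beads on the slide differ from those measured in suspension. Near-nominal light-scattering diameters argue against aggregated stocks, and roughly 1.5 mM salt should keep charged polystyrene dispersed. Clumps formed on landing would give a bright tail or extra peaks. For the main peak to be aggregates, every size would need to form a consistent clump, which seems implausible.

I wouldn't assume that a few dimers cancel across sizes, but their effect is small. If 5% of spots at one end of the range were twice as bright, that mean would rise 5% and the exponent would shift by only about 0.04.

The evanescent weighting also doesn't cancel, because larger beads extend into a weaker field. That can lower the exponent from the ideal value, but it is part of the instrument response I want to calibrate.

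I would therefore accept the curve as a sound empirical single-particle calibration for 40–140 nm polystyrene under these conditions. Agreement between peak positions and means would answer the colleague using existing data. For other materials I would report polystyrene-equivalent diameters or correct for refractive index, and treat sizes below 40 nm as extrapolations.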